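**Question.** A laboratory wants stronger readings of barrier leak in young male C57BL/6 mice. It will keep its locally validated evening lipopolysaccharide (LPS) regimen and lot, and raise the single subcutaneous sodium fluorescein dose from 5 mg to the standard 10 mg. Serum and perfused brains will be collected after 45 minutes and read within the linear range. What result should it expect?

**Model answer.** Detector saturation is the obvious worry, but the readings will be in the linear range. Seeking signal through a bigger injection can also fail if that injection drives a life-threatening illness. LPS can do this: one evening dose may give little leak at 3 mg/kg and deaths at 5 mg/kg, whereas 2 mg/kg on two successive evenings can succeed. That unexplained pattern varies between laboratories and needs checking whenever a regimen is first established.

Here, though, only the tracer increases. It reports the leak, and the inflammatory burden stays the same. Brain and serum fluorescence should both roughly double above blank, leaving serum-normalised uptake and survival about unchanged. The laboratory should go ahead with 100 µL of 100 mg/mL fluorescein and leave its LPS schedule alone.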